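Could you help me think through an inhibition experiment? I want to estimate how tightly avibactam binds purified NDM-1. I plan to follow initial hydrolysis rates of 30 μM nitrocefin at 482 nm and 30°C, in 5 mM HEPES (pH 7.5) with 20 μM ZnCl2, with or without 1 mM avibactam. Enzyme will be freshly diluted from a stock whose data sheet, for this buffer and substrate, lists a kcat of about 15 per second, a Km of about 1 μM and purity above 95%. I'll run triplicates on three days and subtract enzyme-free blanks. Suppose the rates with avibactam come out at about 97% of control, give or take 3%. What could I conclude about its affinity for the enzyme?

Let's ask what each ingredient does besides its intended job. The buffer is thin, so 1 mM of an acidic additive could shift the pH, but avibactam normally comes as a near-neutral sodium salt. It is also a poor zinc chelator, so we needn't worry about metal stripping. NDM-1 may hydrolyse it slowly, but dilute enzyme will barely dent 1 mM during an initial rate measurement.

Nitrocefin matters much more, because our reporter also occupies the site we want avibactam to bind. At 30 times Km, it keeps about 97% of the enzyme busy. For competitive binding, the relative rate is 31/(31 + [I]/Ki), so the apparent inhibition constant is 31 times the real one. If we put in a Ki of 1 mM, we get 31/32, or 97%. A Ki of 0.5 mM gives 94%, and no binding gives 100%. All three fit your result.

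We can therefore conclude only that a competitive Ki is roughly 0.5 mM or weaker. We cannot claim that avibactam fails to bind, or that Ki lies well above 1 mM. To measure it, we should lower nitrocefin to about 1–2 μM, using less enzyme and a longer optical path, and titrate avibactam to several millimolar. At 1 μM nitrocefin, a 1 mM Ki would give about 67% of control with your present dose.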